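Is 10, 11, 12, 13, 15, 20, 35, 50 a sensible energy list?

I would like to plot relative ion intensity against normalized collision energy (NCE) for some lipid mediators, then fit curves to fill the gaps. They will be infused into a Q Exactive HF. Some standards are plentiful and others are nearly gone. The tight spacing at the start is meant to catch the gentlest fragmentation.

Best answer: Your first five settings risk being duplicates, because on that instrument lipid mediators often show almost unchanged ion proportions below about NCE 18.

Sweep the plentiful standards from 10 to 60 in unit steps, which takes about two minutes apiece. For each scarce one, compare about 15 scans each at 10, 14, 18, 20 and 24 before dropping anything. Keep the low settings if the first three differ beyond scatter. Wherever the response is flat, publish the measured intensities, and let fitted curves fill gaps only above that stretch.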